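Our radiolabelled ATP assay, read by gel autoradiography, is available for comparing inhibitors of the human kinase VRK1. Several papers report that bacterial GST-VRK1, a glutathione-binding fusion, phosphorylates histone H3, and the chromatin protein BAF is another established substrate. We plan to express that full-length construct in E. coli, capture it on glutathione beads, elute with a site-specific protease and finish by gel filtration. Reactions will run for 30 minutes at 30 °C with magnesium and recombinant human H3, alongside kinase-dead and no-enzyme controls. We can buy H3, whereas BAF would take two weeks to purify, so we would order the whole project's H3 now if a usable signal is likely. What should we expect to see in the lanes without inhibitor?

Where can the labelled phosphate end up? It can stay in ATP, pass to H3, or go onto VRK1 itself, which autophosphorylates readily. Free ATP runs off or washes out, leaving possible bands near 50 kDa for cleaved VRK1 and 15 to 17 kDa for H3. These separate easily, but a lane can show active enzyme while offering little substrate signal.

Is the final enzyme the same as the GST fusion? Cleavage removes a dimerising tag, and gel filtration removes aggregates and associated material. VRK1 does not need GST to fold or catalyse, so I expect activity to survive. Still, any help those features give in holding a sticky histone would be gone, so activity towards H3 need not carry over quantitatively. Could a bacterial kinase come along instead? That is unlikely after this purification, and the kinase-dead lane would expose it.

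Will H3 reach the active site efficiently? In chromatin, VRK1 uses its basic C-terminal tail to dock on the nucleosome's acidic patch, keeping it close to the H3 tail. Purchased H3 alone has neither that patch, which belongs to H2A and H2B, nor DNA. It is also strongly positive and prone to aggregating or sticking to tubes without its partners. Weaker docking and less available substrate both reduce transfer in 30 minutes. BAF is a folded, efficient substrate that needs no such platform.

Would radioactivity compensate for slow turnover? A longer exposure can reveal a faint band, but it raises background too. Measuring 90% inhibition requires a tenth of the uninhibited signal to remain quantifiable, so mere visibility is insufficient.

My forecast is a clear VRK1 autophosphorylation band, essentially blank controls, and a substantial risk that H3 is faint or undetectable. I am fairly sure H3 will be much weaker than BAF, though less sure it will be unusable. Buy only enough for a pilot with the finished enzyme, and start the BAF preparation meanwhile.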